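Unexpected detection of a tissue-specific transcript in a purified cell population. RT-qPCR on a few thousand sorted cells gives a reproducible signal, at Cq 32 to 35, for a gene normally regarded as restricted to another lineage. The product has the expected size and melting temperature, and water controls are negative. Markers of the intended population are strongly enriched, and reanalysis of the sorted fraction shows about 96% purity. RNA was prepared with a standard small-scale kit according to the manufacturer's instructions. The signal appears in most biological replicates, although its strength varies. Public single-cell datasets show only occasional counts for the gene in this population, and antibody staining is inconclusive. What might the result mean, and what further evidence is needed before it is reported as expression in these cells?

The signal most likely comes from genomic DNA or a few contaminating cells, although rare or low-level expression remains possible. Cq 32 to 35 typically represents only a few to a few tens of copies, so variable strength is expected whatever the source. The following tests should be done in order.

1. Exclude genomic DNA. Small-scale kits can leave some behind even when DNase is included, and it can give the correct size and melting temperature with clean water controls. Run no-RT controls on every sample, and test the primers on genomic DNA. A similar Cq without RT implicates DNA. So near the detection limit, a blank well can occur by chance, so run replicates and add a no-RT assay for a multicopy genomic repeat, which detects DNA that a single-copy assay misses. A weak repeat signal alone indicates only traces. If DNA is implicated, treat with a heat-labile DNase and retest, since digestion can be incomplete. Use junction-spanning primers, checking for processed pseudogenes. Sequence the product to exclude a paralogue.
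2. Exclude cells of the other lineage. At 96% purity, the sample contains around a hundred other cells, and one strong expresser could be enough. Measure several abundant markers of that lineage, and compare their ratios to the target with those in the lineage itself. Similar ratios indicate contamination. Re-sort with strict singlet, viability and exclusion gates, and see whether the signal falls.
3. Exclude ambient RNA. Material from damaged cells can accompany sorted cells and also explain occasional single-cell counts. Test the suspension supernatant and washed cells, and check whether positive cells in the public data carry other markers of that lineage.
4. Locate the transcript in intact cells. Single-molecule FISH or RNAscope with a marker of the intended population is the strongest evidence, and distinguishes rare strong expressers from widespread weak expression. Include positive tissue and a negative probe, ideally with knockout tissue.

Expression can be reported if the signal depends on RT, survives stricter purification and is seen in marker-positive cells across at least three biological replicates. Claims about protein or function need separate evidence. Until then, the result is best described as a low-level signal in the sorted fraction, of unconfirmed origin.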